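An immunologist would naturally assume that adding equal numbers of two bacterial strains gives macrophages equal doses. I've been reading that a mutant can be eaten more readily, and that the surplus probably disguises its weaker ability to trigger inflammation. The missing protein then looks dispensable.

Migration assays have a similar catch. Counting cells that pass through a membrane ought to measure movement, but with heavy seeding the more mobile line can score lower, probably because it aggregates. My note on both is that a comparison can be settled by a quantity nobody meant to compare.

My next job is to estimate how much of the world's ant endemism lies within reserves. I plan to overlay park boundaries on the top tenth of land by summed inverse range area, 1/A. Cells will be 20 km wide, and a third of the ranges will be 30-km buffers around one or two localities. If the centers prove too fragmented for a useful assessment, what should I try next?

Before merging fragments, I should notice that my ranking also has an unintended input, the amount of evidence behind each estimate. Such inputs push forward whichever cases they happen to favor. In place of heavy uptake or freedom from clumping, I have ants whose ranges look tiny for lack of records. Many fragments would be collecting sites, and if collectors favor parks, I would overstate protection. Unlike those experimenters, I can't reset the dose or the seeding density, so I must work on the formula.

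The damping has to be far broader than a buffer, since a floor of two buffer areas changes little. I'll try 1/(A + 60,000 km²), an eyeballed starting point of about twenty buffers, and compare constants from zero to 120,000 km². I'll overlay the parks only after finding the smallest constant that removes most isolated flecks and leaves the small, well-documented centers in place.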